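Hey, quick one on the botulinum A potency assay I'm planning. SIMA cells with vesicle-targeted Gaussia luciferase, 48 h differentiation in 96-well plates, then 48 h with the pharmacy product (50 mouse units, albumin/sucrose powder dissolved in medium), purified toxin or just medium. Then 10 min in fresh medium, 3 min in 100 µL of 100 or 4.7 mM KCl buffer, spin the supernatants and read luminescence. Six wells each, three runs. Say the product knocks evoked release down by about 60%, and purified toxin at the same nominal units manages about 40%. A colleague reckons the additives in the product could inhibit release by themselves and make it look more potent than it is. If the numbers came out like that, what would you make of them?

Let's trace the light. It comes from luciferase released in three minutes, and high minus low potassium gives us the evoked part. The additives have been washed away by then, so they would need to leave a lasting effect on the cells.

How large? Release is 40% of control versus 60%, so they would have to remove a third of what remains. Albumin is ordinary culture material and unlikely to do that. Sucrose depends on dilution: roughly 2 mg in 1 mL is a negligible 6 mM, while in 100 µL it is about 60 mM. Even that is moderate osmotic stress, with two days to adapt and a washout. Without active toxin, we would expect near-control release.

We should worry more about "same nominal units". Units are specific to each manufacturer's assay, and dilute purified toxin can be lost on plastic, which albumin prevents. On an ordinary dose-response curve, 40% versus 60% needs only a roughly twofold difference in active dose.

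So we would read both as real toxin inhibition, with the product probably delivering somewhat more active toxin per nominal unit. To quote a relative potency, we need dilution series in matched albumin and sucrose, whose zero-toxin wells would also test your colleague's idea.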